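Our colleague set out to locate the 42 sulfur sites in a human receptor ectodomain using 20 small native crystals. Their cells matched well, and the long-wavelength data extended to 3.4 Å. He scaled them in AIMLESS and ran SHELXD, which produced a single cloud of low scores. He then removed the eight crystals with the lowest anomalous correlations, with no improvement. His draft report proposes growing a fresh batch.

His conclusion is premature, because both attempts relied on the same scaling. A sulfur signal near 1% can vanish under residual scaling errors, and individual crystals often show no anomalous correlation. He should restore all 20 consistently indexed, unmerged sets and combine them in phenix.scale_and_merge without averaging Friedel mates. Local scaling with anomalous weighting may alone turn failure into a solution. Support for this is still narrow, so he should compare d″/σ between merges and repeat SHELXD. New crystals are warranted only if the signal remains poor, and he should then target multiplicity in the hundreds.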